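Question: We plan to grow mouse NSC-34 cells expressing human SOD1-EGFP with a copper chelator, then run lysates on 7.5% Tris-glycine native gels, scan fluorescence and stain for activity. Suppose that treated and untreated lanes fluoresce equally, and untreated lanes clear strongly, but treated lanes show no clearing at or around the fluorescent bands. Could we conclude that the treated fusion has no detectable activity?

Best answer: Most people would ask whether the chelator had simply depleted the protein, but equal fluorescence answers that.

A subtler issue is that you are assigning a signal by its position. Anything else that travels there and responds to the stain gets counted too. On brain blots, for instance, full-length amyloid precursor protein runs almost with the secreted form and inflates its apparent amount. On your gel, mouse SOD1 runs close enough to SOD1-EGFP to lend it activity, which is why quantitative comparisons call for SOD1-tdTomato.

However, a neighbouring enzyme can only add clearing, and your treated lanes would have none to apportion. If the two together give nothing detectable, neither does the fusion alone. Keep your EGFP construct, run the gel as planned, and report that the treated fusion is present but has no activity detectable at that loading.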